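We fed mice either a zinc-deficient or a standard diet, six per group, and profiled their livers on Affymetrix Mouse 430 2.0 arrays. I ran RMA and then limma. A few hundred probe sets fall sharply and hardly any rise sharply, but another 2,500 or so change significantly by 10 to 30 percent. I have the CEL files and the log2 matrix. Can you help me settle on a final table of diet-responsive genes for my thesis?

Your strong responses run mostly downward, and that imbalance seems to make RMA output especially prone to intensity-dependent skew. Unchanged genes with low variance can then test significant, so most of those small changes could be technical. A 1.5-fold filter would hide many of them, but their small p-values would still make the FDR adjustment too generous for the genes you kept.

1. Plot M, the deficient mean minus the standard mean, against A, their average. Overlay a lowess curve and color the significant probe sets. If they follow a slope, arch or S, suspect skew.
2. Build a reference r for each probe set by dropping its three highest and three lowest values and averaging the other six. For each mouse's values x, plot M = x − r against A = (x + r)/2. If all your plots are level at zero, keep your present analysis.
3. Otherwise, exclude the control probe sets and call the remaining count N. Rank these within each array and find each one's rank variance across all twelve arrays.
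4. Eliminate the (N − 5000)/4 with the largest variance. Repeat three more times, recomputing ranks and variances each round, because strongly repressed genes push stable ones out of position. You now have a single set of 5,000 for the whole experiment.
5. For each mouse, fit a lowess curve f(A) to M with span 0.25, using that set alone. A fit through everything might absorb real effects of the diet. If the points cover the intensities unevenly, widen the span toward 0.5 and watch both ends.
6. Interpolate f(A) for every probe set, replace x with x − f(A), and rerun limma.

Build your table from the corrected results once the plots are flatter and within-diet variance is lower. Report how the list changed, bearing in mind that only independent measurement can settle whether a dropped gene was false.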